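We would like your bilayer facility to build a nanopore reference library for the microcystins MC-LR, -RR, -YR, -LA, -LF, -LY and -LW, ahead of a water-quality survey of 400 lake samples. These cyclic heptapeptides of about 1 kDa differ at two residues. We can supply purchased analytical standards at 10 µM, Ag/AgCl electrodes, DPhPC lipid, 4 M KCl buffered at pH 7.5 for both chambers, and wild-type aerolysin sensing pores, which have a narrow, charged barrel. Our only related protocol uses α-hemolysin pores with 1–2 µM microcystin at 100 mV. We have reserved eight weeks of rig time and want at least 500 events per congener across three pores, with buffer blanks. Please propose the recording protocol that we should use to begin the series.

The natural starting point is to copy the α-hemolysin conditions of 1–2 µM and 100 mV. That presumes aerolysin will give brief, separate blockades at a similar concentration, which has not been measured.

One possible failure is too few events. Aerolysin's barrel is narrower, and most of these congeners are anionic at pH 7.5, with MC-RR near neutral, so entry might be poor. However, aerolysin is known to capture even neutral peptides in concentrated KCl, helped by electro-osmotic flow, and a useful blockade does not require passage.

The opposite failure follows from the same geometry. A rigid ring with a hydrophobic side chain could lodge in the pore and leave slowly, with 4 M salt strengthening hydrophobic binding. At micromolar levels the pore might then be occupied almost continuously, resembling clogging or gating and yielding few countable events. This is a risk and cannot be settled from structure, but the costs are unequal, since toxin is easily added and hard to wash out.

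The stocks also favour starting low. Reaching 1–2 µM from 10 µM makes the standard 10–20% of the chamber volume, lowering KCl to 3.2–3.6 M and possibly adding considerable methanol. That would shift the currents meant to serve as references. At 100 nM, the addition is only 1%. Low rates are affordable, because even five events per minute gives 500 in under two hours.

The series should therefore open with an upward titration, a choice that is sound even though the best concentration remains uncertain. With one aerolysin pore in DPhPC and symmetric 4 M KCl, record the buffer blank, then add MC-LR on the cis side at 1, 10, 30 and 100 nM, going higher only if events are scarce. At each step, including the blank, test 50, 100 and 150 mV in both polarities, briefly reversing the voltage to clear lasting blocks. Repeat with MC-RR and MC-LF to span charge and hydrophobicity. By the end of week one, fix a common voltage, then collect all seven congeners across three pores at concentrations leaving the pore open about 90% of the time.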